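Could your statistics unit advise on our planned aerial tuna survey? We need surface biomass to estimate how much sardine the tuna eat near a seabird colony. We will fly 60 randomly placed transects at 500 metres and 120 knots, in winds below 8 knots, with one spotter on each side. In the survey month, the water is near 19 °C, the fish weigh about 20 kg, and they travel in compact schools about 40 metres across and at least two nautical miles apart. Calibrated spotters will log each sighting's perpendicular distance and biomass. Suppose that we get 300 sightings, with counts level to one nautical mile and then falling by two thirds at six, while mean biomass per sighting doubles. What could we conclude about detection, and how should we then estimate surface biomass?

Our first reading would be that detection falls with distance and that small schools disappear first. Counts at six miles are one third of those nearby, while sighted biomass is 1/3 × 2 = 2/3, so we would be losing schools faster than tonnage. But could something else enlarge distant sightings?

Neighbouring schools might merge at a shallow viewing angle. Six miles is about 11,100 metres and eight is 14,800, so even schools directly in line are separated by 500/11,100 − 500/14,800 ≈ 0.011 radians. Each spans only 40/11,100 ≈ 0.004 radians, so we should see them separately.

Might the aircraft scatter nearby schools or drive them down? That seems unlikely from 500 metres, and we would expect a spike or dip near the line instead of level counts. Could spotters be swamped? Two miles takes 2/120 hours, or a minute, and we average only 300/60 = 5 sightings per transect. Random placement removes any systematic link between true school size and distance, calibration argues against a twofold sizing error, and light winds limit whitecaps.

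We can therefore be fairly confident of size-dependent detection. The plateau suggests that detection is constant within one mile, although it cannot prove that it is complete. For compact, 40-metre surface schools in calm water, near-complete detection there is a reasonable assumption. Submerged schools fall outside surface biomass, though they will matter when we calculate sardine consumption.

We should use standard line-transect distance sampling, with log school biomass as a detection covariate. We divide each school's biomass by its estimated probability of detection within six miles, sum these values, divide by the area of the surveyed strips and scale to the study area, bootstrapping whole transects for the interval. We expect a lower and more accurate estimate than we would get by multiplying school density by the uncorrected mean sighting biomass.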